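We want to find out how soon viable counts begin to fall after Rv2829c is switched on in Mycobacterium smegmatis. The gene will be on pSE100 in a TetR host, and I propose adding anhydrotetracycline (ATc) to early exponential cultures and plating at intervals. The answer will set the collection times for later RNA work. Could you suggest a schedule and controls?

ATc induction suits this question. It falls short when a negative result is used to dismiss a gene: Rv3320c escapes it, while reducing transformation of TetR-free M. smegmatis at least a thousandfold relative to empty vector. Screens need both assays for that reason. You are measuring time from a switch, and cells without TetR offer no controllable start.

1. Grow triplicate cultures of your strain and an empty-vector control without inducer.
2. Sample for time zero, then divide each culture. Add 50 ng/mL ATc to one portion and solvent to the other.
3. Sample at 30 minutes and at one, two, four, six and eight hours. Early points matter most, because counts can recover within a day.
4. Wash out the inducer and plate tenfold dilutions on selective agar without ATc.
5. Plot log10 of each viable count divided by its starting count.

Find the first interval in which induced counts drop while the controls hold or rise, and schedule your RNA collections just before and within it.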